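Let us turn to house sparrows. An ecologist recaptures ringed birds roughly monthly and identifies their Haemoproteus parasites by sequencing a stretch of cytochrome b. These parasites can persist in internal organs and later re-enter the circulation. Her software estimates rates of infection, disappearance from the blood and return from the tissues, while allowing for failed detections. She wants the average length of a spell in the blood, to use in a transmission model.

Before she plugs that number in, ask which way it is likely to be wrong. A parasite returning from the tissues bears the same barcode as one that never left the blood. A sparrow infected all summer can therefore be explained as having several brief spells in quick succession. Relapse models for human vivax malaria lean toward that explanation, making spells too short and returns too rapid. A tight posterior offers no protection.

That evidence concerns one class of models with constant relapse and detection rates, and relapse in birds is often seasonal, so she must test her own case. She should create virtual sparrows with her actual capture dates and mean spells ranging up to several times her estimate. She should also vary the spread of spell lengths, detection and relapse frequency. Then she refits, keeping her priors, and graphs what came out against what went in.

Unless long spells come back long, her figure is a probable lower limit. No fixed multiplier repairs it. She should run the transmission model over every simulated duration, with its accompanying relapse rate, that could have produced her answer.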